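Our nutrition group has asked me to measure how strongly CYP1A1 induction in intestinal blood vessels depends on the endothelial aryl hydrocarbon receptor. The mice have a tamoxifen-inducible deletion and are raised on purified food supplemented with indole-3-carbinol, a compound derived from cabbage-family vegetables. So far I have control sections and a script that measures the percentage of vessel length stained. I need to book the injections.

The diet has to change before I book anything. Expression already induced by the supplement could outlast deletion and make the receptor look dispensable. I will raise both genotypes without the supplement, give tamoxifen, verify deletion, and only then add it, which also brings up the control signal. Some mice of each genotype will stay unsupplemented as baselines. Dependence is 1 − (knockout increase over baseline / control increase over baseline). I haven't established the timing for CYP1A1, so I will first check that withdrawal lowers staining and refeeding brings it back.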